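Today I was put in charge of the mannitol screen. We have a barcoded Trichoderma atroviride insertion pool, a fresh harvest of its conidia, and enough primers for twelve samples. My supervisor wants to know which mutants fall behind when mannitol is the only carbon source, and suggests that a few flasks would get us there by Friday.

Flasks would be quicker, but mycelial scores barely repeat between replicates. I would be accepting a correlation of roughly 0.1 when spores from agar offer roughly 0.6.

So I will freeze a reference aliquot, inoculate 1% mannitol and 1% glucose minimal plates, and count barcodes in the new conidia after about 84 hours at 28 °C. Candidates must fall against both the aliquot and glucose, so generally weak sporulators will not mislead me. Support for this design is still slim, so I will pilot it, checking reproducibility and known pathway mutants.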